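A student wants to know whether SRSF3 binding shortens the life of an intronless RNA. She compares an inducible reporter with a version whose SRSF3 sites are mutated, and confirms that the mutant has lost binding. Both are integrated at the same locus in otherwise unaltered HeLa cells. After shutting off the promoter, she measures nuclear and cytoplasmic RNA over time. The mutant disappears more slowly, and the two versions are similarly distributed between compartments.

**1. Could a shortage of decay factors explain the longer lifetime?**

That concern arises when SRSF3 is knocked down. In HeLa cells, the knockdown also reduces RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT, and can thereby stabilize RNA indirectly. This student changed only the reporter. Both lines retain their SRSF3, so she has no reason to add blots for those subunits.

**2. How should she compare the two RNAs?**

She should use an ordinary decay analysis. At each time, she adds the nuclear and cytoplasmic amounts in equal cell equivalents, so that export is not counted as destruction. She plots the natural logarithm of the fraction remaining against time. If the plot is straight, its slope is −k and the half-life is ln(2)/k. She then compares half-lives across independent replicates.

**3. What may she conclude if the difference is reproducible?**

The sites promote turnover of the RNA that carries them. Together with the loss of binding, this supports a direct role for SRSF3, with the usual reservation that a mutation can disturb other contacts.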